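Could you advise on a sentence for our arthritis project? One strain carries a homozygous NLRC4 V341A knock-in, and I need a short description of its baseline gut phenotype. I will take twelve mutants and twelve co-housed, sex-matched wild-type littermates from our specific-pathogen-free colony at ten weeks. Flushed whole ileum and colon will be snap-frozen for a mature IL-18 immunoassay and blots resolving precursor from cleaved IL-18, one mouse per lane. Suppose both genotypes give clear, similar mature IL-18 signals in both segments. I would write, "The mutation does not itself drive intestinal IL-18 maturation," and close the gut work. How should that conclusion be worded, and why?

Start with what a clear signal in the wild-type mice would tell you. Something is already cleaving IL-18 in their intestines without the mutation. That is unsurprising, because specific-pathogen-free mice still carry abundant gut microbes, which stimulate both IL-18 production and the inflammasomes that process it.

Now consider what V341A is expected to do. It makes NLRC4 prone to activation without its usual trigger. If microbes already drive substantial cleavage in both genotypes, the mutation might add little to the total, even though it could sustain cleavage on its own. Similar signals would then fit either an inactive mutation or an active one masked by the microbial background. Your word "itself" chooses between these explanations, and separating them would take a comparison in germ-free animals.

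Much of your design is reassuring. Co-housed, sex-matched littermates make the comparison fair, although sharing microbes does not remove their influence. Twelve mice per group, each in its own lane, should reveal a large difference. The blots guard against the immunoassay mistaking precursor for mature protein, and snap-freezing limits cleavage after collection. Flushing removes gut contents, but cannot undo stimulation that happened during life.

It also helps to remember that tissue holds only the IL-18 that has not yet left. Mature IL-18 is released from cells, so equal amounts in tissue need not mean equal rates of production. Your sentence should therefore describe levels, under the conditions you measured.

Write: "At ten weeks under specific-pathogen-free conditions, mature IL-18 levels in whole ileum and colon were similar in homozygous V341A mice and co-housed wild-type littermates." That result would support this wording well. Masking by microbes is a real but unproven risk, so close the baseline description with mutation-driven maturation recorded as unresolved.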